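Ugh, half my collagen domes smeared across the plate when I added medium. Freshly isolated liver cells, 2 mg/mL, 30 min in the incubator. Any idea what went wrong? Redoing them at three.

Most likely the collagen never set properly, and with freshly isolated liver cells I'd first suspect carryover from the prep. In order, I'd check these:

- Residual collagenase digests the gel. If you used an iodixanol (OptiPrep) gradient, that needs washing out too, since a few percent in the mix can stop collagen forming fibrils. Add two or three large, cold washes, at 50 g for 3 minutes for hepatocytes or 300 to 500 g for 5 minutes for smaller cells. Serum won't reliably stop collagenase.
- The mix may have been diluted or poorly neutralized. Remove all the supernatant, count the cell volume in your calculation, and confirm pH 7.2 to 7.4 before adding cells. Keep it on ice and remix gently between domes.
- Thirty minutes can be marginal on a cold plate. Prewarm it and give 20 to 30 µL domes 45 to 60 minutes, with PBS in spare wells against drying. Pepsin-treated collagen may need 90.
- The domes may have been knocked loose, especially if they slid off whole. Use dry, tissue culture treated plastic and run warm medium slowly down the wall.

Before three, cast a few cell-free domes and add medium after 45 minutes. If they smear, look at the collagen, pH or plate. If they hold, suspect the cell suspension. Also think about which half failed: the last ones cast point to setting time or a mix that warmed up, while scattered failures suggest uneven mixing or pipetting.

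On the real run, test one dome before feeding the rest, and give them another 15 minutes if it is soft. If the cells are precious, cast some as flat gels covering the bottom of a 48-well plate, about 150 µL each, so you have usable cultures either way.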